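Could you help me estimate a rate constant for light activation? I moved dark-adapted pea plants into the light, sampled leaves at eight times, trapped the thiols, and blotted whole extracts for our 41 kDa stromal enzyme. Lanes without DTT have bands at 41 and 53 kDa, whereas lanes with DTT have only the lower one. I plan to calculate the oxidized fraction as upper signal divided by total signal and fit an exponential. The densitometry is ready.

Before fitting, establish that the upper band contains your enzyme. It lies on the Rubisco large subunit, where omitting reductant can raise nonspecific antibody signal, so your oxidized fraction could be measuring background.

First, overlay the blot on its total protein stain, and provisionally exclude any band matching Rubisco in position and shape. Next, test unreduced samples with preimmune serum and after Rubisco depletion, since the effect is little studied and antibodies may differ. Also check whether the monomer gains what the upper band loses. Fit only signal shown to be your enzyme.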